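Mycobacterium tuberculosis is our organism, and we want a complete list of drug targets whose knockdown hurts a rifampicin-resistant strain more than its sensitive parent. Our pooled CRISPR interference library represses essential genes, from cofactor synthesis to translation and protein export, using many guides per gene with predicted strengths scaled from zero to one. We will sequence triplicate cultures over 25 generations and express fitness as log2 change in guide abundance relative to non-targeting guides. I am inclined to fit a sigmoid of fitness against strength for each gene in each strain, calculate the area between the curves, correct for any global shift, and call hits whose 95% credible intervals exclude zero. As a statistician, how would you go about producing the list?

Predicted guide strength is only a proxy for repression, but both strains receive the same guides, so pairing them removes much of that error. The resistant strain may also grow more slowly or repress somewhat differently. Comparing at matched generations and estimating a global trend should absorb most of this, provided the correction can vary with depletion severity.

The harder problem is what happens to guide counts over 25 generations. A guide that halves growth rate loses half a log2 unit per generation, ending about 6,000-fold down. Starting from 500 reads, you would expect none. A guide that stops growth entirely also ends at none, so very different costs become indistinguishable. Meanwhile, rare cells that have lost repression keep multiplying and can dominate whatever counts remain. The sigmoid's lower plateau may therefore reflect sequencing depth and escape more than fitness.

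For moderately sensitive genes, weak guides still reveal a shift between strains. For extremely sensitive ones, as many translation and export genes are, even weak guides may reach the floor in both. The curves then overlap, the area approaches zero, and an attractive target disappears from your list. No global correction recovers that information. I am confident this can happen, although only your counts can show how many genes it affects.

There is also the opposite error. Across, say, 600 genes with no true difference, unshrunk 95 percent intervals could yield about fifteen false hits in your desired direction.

Tightening the threshold would curb those but lose still more sensitive genes, so where could their signal survive? If strong guides bottom out in both strains, only the weakest have room to fall further in the resistant one. A gap of two log2 units confined to the first tenth of the strength range averages just 0.2 over the whole curve, which noise could easily hide. Comparing fitted fitness at zero strength preserves that gap. The fits must therefore allow depletion at zero, since the weakest guides can still repress, and flat, depleted curves must stay in the analysis.

I would test every gene for both area and the difference at zero, correct each for its global trend, and report the union of hits, controlling false discoveries across both tests. Check that several weak guides with measurable counts support each weak-end hit, and label genes unresolved if even those guides vanish in both strains. I am confident this addresses a real blind spot, though I cannot predict how many targets it will add.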